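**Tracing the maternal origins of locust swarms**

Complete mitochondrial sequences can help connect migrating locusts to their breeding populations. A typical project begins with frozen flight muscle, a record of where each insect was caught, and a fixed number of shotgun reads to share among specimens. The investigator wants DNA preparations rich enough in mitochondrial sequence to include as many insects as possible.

Low-speed clearing cannot be trusted to remove nuclear DNA. In moth thorax, so much remains after 1,000 × g that a subsequent 6,000 × g pellet is no more mitochondrial than the starting tissue. Set that pellet aside, centrifuge its supernatant at 13,000 × g, and extract the resulting sediment.

These settings are unproven for locusts. Vary the intermediate force between 2,000 and 8,000 × g, assaying homogenate and pellets by qPCR for a mitochondrial and a single-copy nuclear gene. Select the best final ratio compatible with adequate yield. Too little force leaves nuclear material suspended, while too much removes mitochondria as well.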